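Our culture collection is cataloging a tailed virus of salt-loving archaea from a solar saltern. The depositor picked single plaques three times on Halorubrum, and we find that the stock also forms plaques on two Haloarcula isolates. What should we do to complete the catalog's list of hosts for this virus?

List them as hosts of the stock, with purity unconfirmed. Even after three picks, an unrelated second virus could account for the Haloarcula plaques. Sequence that stock, assemble without a reference, and account for every well-covered contig. Check electron micrographs for separate particle populations. If two have clearly different tails, the longer tape measure gene probably belongs with the longer tail, though that rule is borrowed from phages. Credit all hosts to one virus once you have one genome, one particle type and PCR-matched plaques on each, with uninfected lawns testing negative.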